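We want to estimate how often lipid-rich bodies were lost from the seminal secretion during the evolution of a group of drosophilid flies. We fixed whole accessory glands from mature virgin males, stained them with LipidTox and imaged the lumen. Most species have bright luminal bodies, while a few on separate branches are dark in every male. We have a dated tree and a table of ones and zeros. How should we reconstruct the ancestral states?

Work out what a zero means before fitting anything. With working reagents, a lumen glows only if it holds lipid bodies and dye reaches them. Writing each condition as 1 or 0 gives:

signal = bodies × access.

A bright lumen establishes both. A dark one leaves either factor possibly zero, because a fixed wall can exclude dye in one species while admitting it in relatives. Additional males share that wall, so replication cannot separate the factors. Each false zero on an isolated branch can then add a spurious loss.

To solve for bodies, set access to 1. Recode the dark species as unknown, puncture further glands and restain, opening a positive species alongside to check that bodies survive handling. Confirm that secretion remains and image near the hole. Add differential interference contrast (DIC) imaging and a chemically different dye, such as LysoTracker Deep Red.

Enter 1 if luminal bodies stain for neutral lipid. Enter 0 only if exposed contents are negative with both dyes and DIC shows no comparable bodies. Then reconstruct, treating everything else as missing. How often walls exclude dye is unknown, so test every dark species.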